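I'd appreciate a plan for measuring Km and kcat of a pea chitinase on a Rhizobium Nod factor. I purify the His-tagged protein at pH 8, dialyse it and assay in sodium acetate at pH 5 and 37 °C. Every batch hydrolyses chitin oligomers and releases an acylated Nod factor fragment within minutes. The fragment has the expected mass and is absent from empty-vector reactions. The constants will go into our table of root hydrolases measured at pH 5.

Stay with your present purification and buffer. The time to change them is when a chitinase digests oligomers yet seems to ignore Nod factors. That negative can be false, and calls for extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7. Your batches already make the Nod factor product readily, so you can go directly to kinetics.

1. Estimate the enzyme concentration against BSA on a gel and convert it to molar units.
2. Run a short time course to find where product formation is linear. Keep conversion below 25%, especially at the lowest substrate concentration.
3. Vary the Nod factor concentration from well below to well above a preliminary Km, retaining your empty-vector control.
4. Stop each reaction with an equal volume of n-butanol, dry the upper phase, redissolve it in a little DMSO and quantify the product on C18.
5. Fit v = Vmax[S]/(Km + [S]), then calculate kcat = Vmax/[E].

Repeat with three independent purifications, since the scatter can be large. Report the constants as values at pH 5, which is what your table requires.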